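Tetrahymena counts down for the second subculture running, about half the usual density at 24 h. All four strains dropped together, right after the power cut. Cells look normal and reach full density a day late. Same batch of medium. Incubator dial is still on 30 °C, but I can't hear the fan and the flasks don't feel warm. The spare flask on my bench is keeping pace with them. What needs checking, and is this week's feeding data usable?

The incubator has almost certainly been at room temperature since the power cut, which is why the bench flask keeps pace. Confirm with a thermometer in water on the shelf, then check the socket, breaker, fuse and overtemperature reset, and switch it off and on. If the fan stays silent, book a repair and borrow another incubator or a 30 °C water bath. The cells should be back to normal within a subculture or two.

This week's feeding data can't be pooled with your 30 °C results, since temperature affects feeding and the cells were probably at an earlier growth stage. Comparisons run side by side are still usable if labelled as room temperature, unmonitored. Repeat anything essential after one normal passage, and leave a min/max thermometer inside.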